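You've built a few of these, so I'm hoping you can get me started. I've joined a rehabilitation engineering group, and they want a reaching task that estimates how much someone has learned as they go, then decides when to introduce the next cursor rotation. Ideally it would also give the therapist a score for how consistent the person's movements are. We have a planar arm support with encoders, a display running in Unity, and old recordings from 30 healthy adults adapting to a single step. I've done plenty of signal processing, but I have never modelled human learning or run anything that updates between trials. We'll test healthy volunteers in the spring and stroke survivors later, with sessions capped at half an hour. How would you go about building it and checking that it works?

I'd start with a single-state learning model inside a Kalman filter: next compensation equals retention times current compensation, plus learning rate times error. Fit your 30 recordings for starting values, expecting retention around 0.95 to 0.99 and learning rates around 0.1 to 0.3. Add a second state only if it predicts held-out data better, since one step separates fast and slow learning poorly.

Measure hand direction about 150 ms after movement onset, before corrections. Update in C# between trials, log encoders independently of frame rate, and measure display lag with a photodiode.

Budget about 200 reaches, including 40 baseline trials, using a few targets and 10 to 15 degree steps. Advance when estimated compensation exceeds 70% of the step for five trials, with a 40-trial cap so nobody gets stuck. Score consistency as the standard deviation of baseline direction about each target's mean, since early learning itself adds variability, and check its repeatability across days.

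Replay your recordings to check predictions and interval coverage. If intervals are too narrow just after the step, try two states, with the fast state's process noise growing with its magnitude. Then test the scheduler on simulated slow, noisy and non-learners. In spring, compare estimates against occasional no-feedback reaches and a moving average, keeping the average if it does equally well.

Pilot with a few stroke survivors early, because fatigue, neglect and limited reach may change the design more than the model does.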